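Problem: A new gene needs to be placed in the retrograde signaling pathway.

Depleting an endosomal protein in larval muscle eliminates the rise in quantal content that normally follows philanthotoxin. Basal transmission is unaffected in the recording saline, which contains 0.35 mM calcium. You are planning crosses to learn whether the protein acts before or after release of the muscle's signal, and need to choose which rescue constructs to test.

The 0.35 mM calcium is roughly a quarter of the assumed physiological level. Potentiation can be absent there despite successful induction, even when the manipulation is confined to muscle. Your crosses could therefore end up mapping a signaling block that does not exist.

Check: Before crossing, record depleted and control muscles, each with and without toxin, at 1.5 mM. Use two-electrode voltage clamp and the same magnesium. Estimate quantal content from mean evoked amplitude divided by mean miniature amplitude, comparing treatments within genotypes. Reassess basal release as well. If potentiation reappears, try 0.5, 0.7 and 1.0 mM to find the boundary. Then expose fresh preparations to toxin at 0.3 mM and record as soon as they reach 1.5 mM.

Action: Full compensation after the exchange favors intact induction, so redirect the crosses toward the calcium sensitivity of expression. If depleted muscles never compensate and controls do, proceed with pathway ordering, leaving the affected stage open. Evidence for recovery is limited to one pathway, so let your own recordings decide.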